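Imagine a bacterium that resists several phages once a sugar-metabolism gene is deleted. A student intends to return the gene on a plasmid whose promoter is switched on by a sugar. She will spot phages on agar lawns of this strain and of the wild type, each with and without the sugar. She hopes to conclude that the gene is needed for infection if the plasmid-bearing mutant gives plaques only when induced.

**1. Why would that result fall short?**

Induction adds a sugar as well as switching on a gene. In *Erwinia amylovora* CFBP1430 lacking *pgm*, 0.2% arabinose on LB restores infection by phages Bue1, L1 and S2 with no gene supplied. Whether her bacterium behaves similarly is unsettled, but if it does, she would credit the gene for the sugar's work. Her wild type cannot warn her, since it is sensitive either way.

**2. What should she add?**

She needs the mutant carrying empty vector, meaning the plasmid without the gene. She should plate it with and without inducer, matching the stock, dose and medium, and spot dilutions of every phage she will score. Another assay is no substitute, because an inducer can rescue one trait and leave another unchanged.

**3. How should she decide?**

If the induced empty-vector lawn resists while the complemented lawn gives plaques, she credits the gene. If both give plaques, she credits only the gain in titer. With no gain, she withholds judgment and first tries a native promoter or non-sugar inducer.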